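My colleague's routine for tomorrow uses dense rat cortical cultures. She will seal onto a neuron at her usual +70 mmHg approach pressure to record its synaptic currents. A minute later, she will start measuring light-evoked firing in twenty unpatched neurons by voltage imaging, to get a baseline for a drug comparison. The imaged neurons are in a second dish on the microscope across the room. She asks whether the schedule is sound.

Evoked firing in rat cortical cultures rises briefly in some neighbors of a freshly patched neuron, because the approach and indentation launch a calcium plateau through the connected cells. That is the reason for leaving 10 minutes between a seal and measurements nearby. Her imaged neurons, however, occupy a different dish, where neither the pipette's outflow nor a signal from the patched network can reach them. The schedule is sound, and she should start imaging one minute after the seal as planned.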